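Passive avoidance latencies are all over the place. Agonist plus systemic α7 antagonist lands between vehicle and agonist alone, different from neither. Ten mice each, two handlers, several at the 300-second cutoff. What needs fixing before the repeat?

Fix the ceiling and handling variation first, then the sample size. An intermediate group that differs from neither is inconclusive, and ten mice per group can rarely distinguish partial blockade from none in this task.

- The cutoff is probably compressing the agonist effect. Pilot a milder shock, around 0.2 to 0.3 mA for two seconds, aiming for vehicle medians of 60 to 100 seconds at 24 hours. If weaker training is erratic, keep your shock and extend the cutoff to 600 seconds.
- Handlers can shift latencies considerably. Use one blinded handler, or balance both across groups with each mouse keeping the same person. Handle the mice for several days beforehand, and give every animal two injections.
- Shock delivery may be uneven. Verify the current and clean and dry the grid between mice, since urine can short it.
- The design needs more power. Plan on roughly 15 to 20 per group, refined from the pilot, and include antagonist alone. Use a Cox model with cutoff values censored and handler included, testing the agonist by antagonist interaction.

Before ordering mice, plot the existing latencies by treatment, handler and test order. Separation by handler implicates technique, drift through the session suggests the grid or time of day, and vehicle mice at cutoff suggest overtraining. If you dose before training, check training latencies and shock reactions too. Dosing immediately afterward avoids those confounds, provided consolidation is your question.

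The block could also be incomplete. If the antagonist is methyllycaconitine, brain entry is limited and clearance is fast, so most brain α7 receptors may stay free. It works in some labs, so give it about 15 to 30 minutes before the agonist and check brain receptor occupancy in a few satellite mice. If that is low, use NS-6740, a brain-penetrant α7 desensitizer, at a dose you confirm is nearly saturating, or use intracerebroventricular dosing or α7 knockouts.

Run the full repeat only once the agonist alone separates clearly from vehicle. If it won't, switch to contextual fear conditioning or object location for a more graded readout.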